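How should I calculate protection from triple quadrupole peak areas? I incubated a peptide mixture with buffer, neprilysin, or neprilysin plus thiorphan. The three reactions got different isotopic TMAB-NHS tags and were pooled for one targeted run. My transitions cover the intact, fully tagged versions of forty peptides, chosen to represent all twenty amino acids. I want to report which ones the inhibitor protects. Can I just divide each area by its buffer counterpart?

You can for peptides that lack Cys, Tyr and His. Leave all the others out by default, however clean their chromatograms look.

TMAB-NHS preparations may contain impurities that put iodine on Tyr or His and a cyano group on Cys, to a different extent for each tag. Your transitions record only the molecules that escaped. If the enzyme-only tag consumes more of a peptide than the other two, you will see apparent cleavage and apparent rescue by thiorphan without any enzyme action. Scaling to total signal won't help, since only some sequences suffer.

Your targeted run is blind to these products, so acquire a survey MS/MS run and search for monoiodination (+125.897 Da), diiodination (+251.793 Da) and cyanylation (+24.995 Da). An empty search alone doesn't clear a peptide.

For the retained set, compare 1 − area / buffer area with and without inhibitor, then repeat with swapped tags. Your batches may be fine, but restore the excluded peptides only if identical untreated aliquots, labeled with each tag, give equal areas and negligible side products.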